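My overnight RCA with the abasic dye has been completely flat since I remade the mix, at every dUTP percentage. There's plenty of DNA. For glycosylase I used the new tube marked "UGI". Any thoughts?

That tube is almost certainly the problem. UGI is uracil glycosylase inhibitor, and the enzyme you want is labeled UDG or UNG. Your polymerase is still making DNA, but nothing removes the uracil, so the dye has no abasic sites to react with at any dUTP percentage.

Discard the mix and remake it with E. coli UDG at your previous concentration, or about 1 to 2 units per 20 µL. Avoid heat-labile versions for an overnight run.

You can confirm this today, and possibly rescue your samples:

- Take some flat product and remove the UGI by proteinase K digestion, phenol-chloroform extraction and ethanol precipitation. Heating won't work because UGI is very heat stable, and spin columns recover long RCA products poorly.
- Split the cleaned DNA, add fresh dye to both halves and UDG to one, and incubate at 37 °C for an hour or two. Signal in the UDG half alone settles it.
- Run a uracil-containing oligo or an old successful product alongside, with UDG and dye. If the oligo stays dark too, try a fresh dye aliquot and check the remade buffer's pH. If only your new product stays dark, check that the dUTP went in.

Simply adding UDG to the old tubes is unreliable, since UGI binds it one to one and essentially irreversibly. Unless the samples are precious, rerunning is easier. Write "inhibitor" on that tube before it goes back in the freezer.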